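A measurement that can't resolve neighbours hands one the other's contents. I found this twice in my reading. In fluorescence fluctuation measurements of surface receptors, the illuminated spot reaches well below the membrane, so receptors travelling inside the cell get added to the surface population unless modelled separately.

Then there are lymph nodes. Colonies grown from a homogenised node seem to prove entry into its immune tissue, yet may come from the wrapping and adjoining vessels. Rinsing is unlikely to clear those, so position has to be read from sections.

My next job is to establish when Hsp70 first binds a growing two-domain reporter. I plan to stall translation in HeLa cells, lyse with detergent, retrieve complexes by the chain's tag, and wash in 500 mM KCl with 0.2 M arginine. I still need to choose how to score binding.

I'll also be collecting more than I'm asking about, with the same risk of misattribution. The chain is my membrane or immune tissue, and the ribosome my cytoplasm or wrapping. Its Hsp70 could make binding seem to start too early.

My rinse may even create the neighbour's signal. It can remove the 40S, probably exposing eL24 to Hsp70, so 0.2 copies per ribosome needn't be leftover chain binding.

I'll check subunit ratios and eIF6 across a series of chain lengths, then map contacts using 1 mM DSBU for an hour at 25 °C in arginine-free buffer. Chain links to uL29 should confirm detectability. I'll score binding only where occupancy changes with length and Hsp70 crosslinks to the reporter itself.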